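How much activity survives being switched off? Biochemists filter out an enzyme that interconverts sugars before asking which sugars a second enzyme consumes. Traces probably slip through and keep converting the others into the one true substrate, so several seem to be accepted.

Cell biologists immortalise mouse cells with large T, a protein that restrains the damage regulator p53. Severe, lasting DNA damage can still turn on p53's target genes, probably by rousing enough of it. In each case, favourable conditions make a small remainder count.

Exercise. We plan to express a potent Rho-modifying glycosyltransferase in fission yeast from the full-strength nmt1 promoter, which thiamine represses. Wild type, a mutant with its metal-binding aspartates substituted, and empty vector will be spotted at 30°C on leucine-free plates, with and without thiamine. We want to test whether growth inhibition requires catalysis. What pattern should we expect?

Solution. Both repression and mutation reduce activity without removing the protein's gene. Enzyme made despite thiamine would be like the traces in the filtrate, working on target after target. The induced mutant would be like restrained p53, with abundance supplying the push. Suspect, then, that wild type will suffer with thiamine and that both will suffer without it, falsely suggesting that catalysis is unnecessary.

Budding yeast can show just this pattern with the GAL1 promoter: only wild type is inhibited on repressing glucose, while even the mutant fails on galactose. Leak and residual catalysis are the probable causes. For nmt1 it needs checking. Spot fivefold dilutions from matched densities, and score the thiamine plate first, as a low-expression experiment. Draw your conclusion wherever the mutant grows and wild type doesn't. If both grow repressed and neither grows induced, try intermediate expression.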